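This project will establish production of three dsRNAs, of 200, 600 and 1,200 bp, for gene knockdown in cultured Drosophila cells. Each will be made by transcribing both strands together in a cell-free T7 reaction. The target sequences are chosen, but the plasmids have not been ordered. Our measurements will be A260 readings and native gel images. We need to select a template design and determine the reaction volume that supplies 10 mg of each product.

**Design.** Production templates will use divergent promoters, each transcribing a separate target copy. We expect this choice to matter most. The customary convergent design gives several times less dsRNA in vitro, probably through interference between opposing polymerases.

**Construction.** Each insert will contain, in sequence, a leftward terminator set (T7, rrnB T1, T7), the target, a leftward T7 promoter, a 225 bp spacer, a rightward T7 promoter, a second target and a rightward terminator set. Both targets will carry sense on the top strand, since an inverted copy would yield identical rather than complementary transcripts. Halves will be assembled separately if synthesis fails, and clones will be checked for both copies.

**Pilot reactions.** Plasmids will be linearized within the backbone and transcribed at 250 fmol per 20 µL for two hours at 37°C. All samples will receive DNase and RNase T1 before purification. Terminators are expected to reduce apparent multimers relative to run-off transcription, but only when their variable single-stranded tails are trimmed away.

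**Outcome.** Mass will be determined after purification, so that unpaired RNA is excluded, as dsRNA (µg) = A260 × 46.5 × dilution factor × volume (mL). Slower native gel bands will be scored as apparent multimers, and faster bands as shorter duplexes, with particular attention to the 1,200 bp product. The primary outcome will be mass multiplied by the full-length fraction, per millilitre of reaction.

**Scale-up.** For each target, production volume will equal 10 mg divided by its pilot full-length yield in mg/mL.

**Uncertainty.** The expected advantage rests on a small evidence base, and longer incubation could narrow it. We will therefore run a convergent 600 bp control at equal molar input, at both two hours and a longer time. Gel mobility alone will not be treated as proof of multimer identity, and our ranking will not be applied to production in bacteria.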